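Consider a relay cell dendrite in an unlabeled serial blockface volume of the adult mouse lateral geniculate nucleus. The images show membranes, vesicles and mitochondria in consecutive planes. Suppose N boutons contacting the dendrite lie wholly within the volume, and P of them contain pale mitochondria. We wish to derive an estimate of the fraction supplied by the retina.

Begin with what puts a bouton into P. The stain displays structure without marking the cell of origin. Retinal boutons enter because their mitochondria are pale, but so do some F2 boutons, the dendritic terminals of inhibitory interneurons. P/N can therefore contain both classes. Their volumes overlap as well, so a size threshold leaves a mixture while losing many small pale boutons.

One might hope to subtract a fixed share. About half of F2 boutons have mitochondria that are not clearly dark, but only some of these are pale, and a proportion of F2 boutons does not tell us the composition of P. The size of the overcount is not established, and laboratories obtain differing results. The subtraction must come from the material at hand.

We thus need another observable property. Vesicle flattening and synaptic symmetry can be unresolvable, but connectivity is workable, because F2 boutons both make and receive synapses. The procedure follows from this.

1. An input can lie anywhere on a bouton, so follow every pale or ambiguous one through all its sections.
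2. Retinal boutons often carry adhesion junctions, so accept a synapse only if at least two adjacent sections show parallel membranes with vesicles docked on the sending side.
3. Classify any bouton that both makes and receives synapses as F2. Let R be the number of pale boutons so classified.
4. An input beyond the volume is invisible, so truncated boutons showing none remain unresolved. This is why N contains only complete boutons.

The screened fraction is then (P − R)/N. The denominator is unchanged because F2 boutons still contact the dendrite.

To check the effect, have an independent scorer determine R on triad-bearing dendrites. The two estimates differ by R/N. If that would affect the conclusion, try tracing the remaining candidates to their parent processes and excluding those from interneuron dendrites. By default, adopt (P − R)/N as the putatively retinal fraction.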